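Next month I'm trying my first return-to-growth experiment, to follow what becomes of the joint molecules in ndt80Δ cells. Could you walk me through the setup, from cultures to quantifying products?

I'd arrest the cells, return them to YPD and follow a hotspot such as HIS4::LEU2 by Southern. Assuming SK1 at 30°C:

1. Grow a respiration-competent diploid overnight in YPD, then about 13.5 hours in YPA. Wash and resuspend in supplemented 1% potassium acetate at OD600 around 2, shaking hard in a flask ten times the culture volume.
2. At seven hours, take your zero sample, pellet the cells and resuspend in two or more volumes of warm YPD. Keep some in sporulation medium as an arrested control.
3. Collect about 20 to 30 OD units into cold 0.1% azide every 30 minutes for four hours. Score budding and DAPI alongside.
4. Psoralen-crosslink before extracting DNA, so junctions can't migrate away. Without a UVA source, use a junction-stabilising CTAB preparation.
5. For HIS4::LEU2, run XhoI digests on 0.6% agarose without ethidium for joint molecules and crossovers. Noncrossovers need your allele's diagnostic double digest.
6. Phosphorimage and express each species as a percentage of lane signal, compared with time zero.

Expect most joint molecules to disappear within about two hours with few crossovers, largely through Sgs1. Many products will look parental, so the totals needn't balance.

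Rehearse once without blots to find when buds emerge, and sonicate briefly before counting, since clumps hide small buds.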